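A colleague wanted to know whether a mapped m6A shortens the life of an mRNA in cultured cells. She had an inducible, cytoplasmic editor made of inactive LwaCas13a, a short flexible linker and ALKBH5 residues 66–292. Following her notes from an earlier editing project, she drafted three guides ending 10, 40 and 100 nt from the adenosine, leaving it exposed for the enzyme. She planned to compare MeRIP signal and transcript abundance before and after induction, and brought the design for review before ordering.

The guides need redesigning, because all three could leave the methyl group in place. Exposing the base seems sensible, since ALKBH5 prefers single-stranded RNA. Yet this fusion works with spacers that cover the adenosine, and a gap of just 3 nt can be enough to lose activity. Distances that suit other Cas13 editors do not transfer. With her design, unchanged abundance could be mistaken for evidence that the mark does nothing.

She should proceed as follows.

1. Number the methylated adenosine 0 and select a unique 28-nt window that includes it, starting with −14 to +13. Use its reverse complement as the spacer.

2. Add one or two shifted windows that still include position 0, since the best placement is unknown, and keep whichever demethylates most. One original guide can stay as a likely negative control. The narrow reach has been mapped directly at only one site, so this also checks it on her transcript.

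3. Keep the cytoplasmic editor. A nuclear version can remove the mark without changing abundance.

4. Induce for about 24 hours and measure the site by SELECT, an elongation and ligation qPCR assay. Subtract the Ct of an unmethylated position on the same transcript from the site's Ct to obtain ΔCt. Subtract uninduced ΔCt from induced ΔCt to obtain ΔΔCt. Relative product is 2^(−ΔΔCt), and a rise means less methylation. She should expect partial removal, which MeRIP can understate by pooling nearby sites. Close neighbours need their own assays.

5. Include a non-targeting guide, and pair the chosen guide with the inactive H204A fusion. A bound guide can itself obstruct a reader such as YTHDF2. If she measures reader binding by RNA immunoprecipitation, only the loss of input-normalised signal beyond that with H204A counts as an effect of demethylation.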